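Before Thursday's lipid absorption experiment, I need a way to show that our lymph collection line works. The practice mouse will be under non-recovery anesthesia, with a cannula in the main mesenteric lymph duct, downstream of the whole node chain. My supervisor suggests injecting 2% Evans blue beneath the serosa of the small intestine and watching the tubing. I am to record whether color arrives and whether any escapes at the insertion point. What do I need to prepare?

My first thought is that Evans blue has a drawback in mouse gut. After subserosal injection it spreads along the wall, lymphatics and nodes too widely to show which node belongs to which segment. If I had to make that assignment, I would use AMI calligraphy ink, which stays local and still drains, on the evidence of a qualitative comparison.

But this cannula sits downstream of the whole chain, where lymph from the different segments has already merged. Whichever vessels and nodes the dye passes through, blue in the tubing means that I am collecting intestinal lymph. Evans blue drains and is easy to see, which is all the job requires.

I'll prepare the 2% solution in saline, filter it and load a syringe fitted with a 29G needle. I'll anesthetize the mouse with isoflurane, give the analgesia in our protocol and keep the animal warm. After shaving and disinfecting the abdomen, I'll open it, place and secure the cannula in our usual way, and lead the free end into a collection tube. The exposed bowel will rest on a damp cloth, which I'll wet every few minutes.

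Under the microscope, I'll steady a convenient loop of jejunum, slide the needle in flat with its bevel up, and inject 10 µl. A small pocket will show that the dye is in the wall. Then I'll follow the color through the mesentery to the duct, watching both the insertion point and the tubing.

Blue lymph moving down the line, with none welling out around the cannula, is the result that counts as a working connection. I'll write down both observations and euthanize the mouse while it is still anesthetized.

My supervisor's suggestion stands, and I'll make up the 2% Evans blue for the practice session.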